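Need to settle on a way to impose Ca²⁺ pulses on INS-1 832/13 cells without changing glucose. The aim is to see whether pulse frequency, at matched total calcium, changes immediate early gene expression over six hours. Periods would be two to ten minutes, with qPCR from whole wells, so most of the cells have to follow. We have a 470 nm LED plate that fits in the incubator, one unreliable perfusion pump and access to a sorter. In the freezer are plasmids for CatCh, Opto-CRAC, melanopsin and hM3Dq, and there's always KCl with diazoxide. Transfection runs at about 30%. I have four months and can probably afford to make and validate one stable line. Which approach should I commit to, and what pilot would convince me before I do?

I'd commit to CatCh, provided it passes a transient pilot. INS-1 cells are excitable, so light should recruit their own voltage-gated calcium channels, giving sharp pulses without medium changes. Opto-CRAC is slower and depends on endogenous Orai, while melanopsin and hM3Dq add PKC signalling, which itself induces immediate early genes. KCl with diazoxide is a good positive control, but would tie every run to your pump.

Spend three weeks on the pilot. Image transfected cells at 37°C with a red dye such as Calbryte 590, if your tag allows, using light matched to the plate's output. Hold glucose at around 3 to 5 mM to quiet spontaneous activity. Start with 20 ms flashes at 10 Hz for 30 seconds, titrating around 1 mW/mm², with and without 1 µM all-trans retinal. Measure the plate's irradiance first, since many fall short. Nifedipine should largely block the response. If cells fire between pulses, try 100 µM diazoxide, though you may then need more light.

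Next compare 15 seconds every two minutes with 75 seconds every ten, adjusting durations until the integrated calcium matches, since equal light won't guarantee that. Run both for six hours on the plate, loading sister wells with dye at the start and end. I'd commit if at least 80% of expressing cells follow, calcium returns to baseline between pulses, amplitude falls by less than about a quarter, and the medium warms by under 0.5°C. Check Fos induction too, sampling at 45 minutes because it can fade by six hours. Include dark CatCh wells and illuminated untransfected wells, since blue light in medium can induce these genes.

Then make a polyclonal line, ideally by lentivirus, sort for moderate expression, and recheck calcium responses and insulin secretion. Use puromycin or blasticidin, as 832/13 is already G418 resistant. Allow six weeks, leaving about two months for experiments. If your plate is too dim for CatCh, pilot Opto-CRAC, which needs much less light. In that case, compare dim and bright cells before sorting, since STIM1 actuators may respond less at high expression in β-cell lines. If the bright ones do worse, gate lower or co-express Orai1.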